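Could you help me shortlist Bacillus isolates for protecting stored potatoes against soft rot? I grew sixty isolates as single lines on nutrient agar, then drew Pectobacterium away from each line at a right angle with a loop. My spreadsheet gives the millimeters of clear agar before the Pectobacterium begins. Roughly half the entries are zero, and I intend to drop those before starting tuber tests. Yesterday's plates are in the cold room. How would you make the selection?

Look at the plates again before dropping anything. Your spreadsheet records where growth begins, but a target organism can sometimes grow next to an antagonist and be inhibited farther away. Such an isolate would be hidden among your zeros. This behavior is known from Streptomyces acting on Klebsiella on ISP7 agar, and its frequency with your organisms is unknown. Your own plates are the quickest way to check.

1. Photograph them today with a ruler, and follow every Pectobacterium line to its tip, looking for thin or empty stretches. Treat fading tips as unresolved, since a loop deposits fewer cells as it goes.
2. Repeat the zeros and any doubtful plates using a 0.5 McFarland suspension spread evenly with a swab. Use the longest streaks that fit, about 2 cm apart, with both ends marked.
3. Make identical streaks on several Bacillus-free plates of the same agar and age. They must grow uniformly, and the differences among them show how much thinning to disregard.
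4. Compare the full length of each test streak with those controls. Divide it into normal, reduced and absent growth, recording the boundaries as distances from the Bacillus edge.
5. Subtract start from end for each affected stretch. Keep one total for absent growth and another for reduced growth.
6. Flag any streak that is healthier near the Bacillus than farther out. Note whether the nearby growth is continuous or made of scattered colonies, which could be resistant variants.
7. Retest flagged isolates with fresh inoculum, also swabbing in the opposite direction. An inhibited region should return at about the same distance, whereas a shortage of cells follows the swab. Serial dilutions of a culture extract can help confirm an inhibitory compound.

Shortlist isolates with repeatable inhibition anywhere along the streak, without assuming that a distant zone means a stronger compound. Set one aside as inactive on this agar only when its entire streak resembles the controls.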